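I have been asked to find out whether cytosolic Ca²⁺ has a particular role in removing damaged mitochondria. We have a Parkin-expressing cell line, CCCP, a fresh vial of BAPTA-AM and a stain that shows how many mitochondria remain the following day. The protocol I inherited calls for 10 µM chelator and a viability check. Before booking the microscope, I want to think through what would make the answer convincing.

What would leftover mitochondria tell me? Either a mitophagy step needed Ca²⁺, or the cells stopped doing autophagy altogether. BAPTA-AM can cause the latter at 10 µM, and a viability check would miss it. My main job is therefore to find a dose that leaves general autophagy running.

First, I'll fix the schedule at 3 h of 10 µM CCCP with the chelator present, followed by 21 h in fresh medium. I'll center the doses on 5 µM, add 2.5 µM, 10 µM and vehicle, and load identically in every assay.

Next comes the deciding measurement. Each condition, with and without CCCP, gets two wells, one of which receives 200 nM bafilomycin A1 for about 2 h. I'll blot for LC3, normalize for loading and calculate:

Flux = LC3-II with bafilomycin − LC3-II without it.

I need both wells because a heavy band could mean either more induction or less turnover.

Then I'll drop every dose that lowers flux, however impressive its images. At a dose resembling vehicle, I'll score the percentage of cells retaining more than five mitochondria. If only the dropped doses inhibit clearance, I can't claim specificity from chelation.

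If the effect holds, I'll follow fragmentation, Parkin recruitment and perinuclear clustering live to locate the affected step. I'll also run equimolar EGTA-AM, which has similar affinity but binds far more slowly. Inhibition by BAPTA alone would suggest fast, local signals, though off-target effects would remain possible. For genetic support, I'll silence the mitochondrial Ca²⁺ uniporter or all three IP3 receptors at once, since single knockdowns can miss the effect.

Finally, 5 µM is only a starting guess, based on limited evidence from Parkin-expressing RPE1 cells without direct Ca²⁺ measurements. I'll check how close my own flux values really are to vehicle, because a nonsignificant difference can hide a real loss.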